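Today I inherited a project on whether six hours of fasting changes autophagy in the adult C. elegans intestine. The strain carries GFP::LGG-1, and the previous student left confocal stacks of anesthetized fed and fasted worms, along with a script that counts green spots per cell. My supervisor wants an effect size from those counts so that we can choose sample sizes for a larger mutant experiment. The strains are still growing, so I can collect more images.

Green spots in these stacks come from two sources: GFP on autophagic membranes and naturally fluorescent gut granules. The script counts both. If fasting changes the granules, my effect size and every sample size built on it will be wrong.

I will therefore collect new images after heat fixation, which nearly removes gut autofluorescence at 488 and 561 nm and generally preserves reporters anchored in autophagic membranes. I will rinse both groups in S medium without levamisole, drain them, add about 1 ml of 95°C water, and cool promptly. Both get the same exposure, the shortest that clears granules in a pilot spanning a few seconds to a minute.

Support for this is mostly visual, so I need controls. Heated untagged worms, fed and fasted, should yield almost no spots. Tagged worms should resemble live siblings in granule-free areas under identical settings.

I cannot trust the diffuse cytoplasmic GFP for normalization, since soluble reporters fare poorly, as do peripheral membrane, nuclear interior and mitochondrial ones. Lumen shape changes too. Once the controls pass, I will estimate the effect.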